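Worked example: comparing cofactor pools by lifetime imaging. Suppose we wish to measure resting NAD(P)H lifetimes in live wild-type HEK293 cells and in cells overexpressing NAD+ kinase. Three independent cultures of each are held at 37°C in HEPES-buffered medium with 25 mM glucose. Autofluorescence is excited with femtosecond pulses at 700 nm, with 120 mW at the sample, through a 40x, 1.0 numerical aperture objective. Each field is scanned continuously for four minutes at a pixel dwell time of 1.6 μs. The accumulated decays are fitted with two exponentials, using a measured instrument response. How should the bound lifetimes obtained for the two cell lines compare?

Two-photon excitation scales with power squared, and photodamage rises at least as steeply. Live-cell NAD(P)H imaging typically uses roughly 10 mW, so 120 mW gives over a hundred times the excitation. The short dwell time offers little protection, because each pixel is revisited for four minutes. We should expect bleaching, oxidative injury, fluorescent photoproducts and probably cell death during acquisition.

Healthy overexpressing cells should have the longer bound lifetime, because they contain more NADPH. These decays, however, will report damaged cells, and the damage need not cancel between lines with different antioxidant reserves. No resting comparison is possible. We should repeat at roughly 5–10 mW, checking that early and late frames agree.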